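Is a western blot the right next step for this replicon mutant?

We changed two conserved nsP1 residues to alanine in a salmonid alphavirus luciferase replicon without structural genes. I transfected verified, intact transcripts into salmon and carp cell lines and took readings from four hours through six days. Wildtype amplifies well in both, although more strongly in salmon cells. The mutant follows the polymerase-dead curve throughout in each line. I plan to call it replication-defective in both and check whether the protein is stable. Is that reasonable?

A rushed host comparison can wrongly declare residues dispensable when the signal actually comes from wildtype revertants that have overtaken the mutant. That concern arises when a mutant gives signal above background in some cells, and it calls for sequencing the RNA from those cells. Your mutant follows the polymerase-dead curve in both lines at every time. There is no amplified signal to misattribute, and sequencing would mostly return what you transfected. Your plan is right, and I would proceed as follows.

1. Plot wildtype, mutant and dead control separately for each line. Report no detectable replication, and show the gap between wildtype and background, since the carp assay has less room to reveal weak activity.
2. Express wildtype and mutant protein in a way that does not depend on replication, using matched expression plasmids or a polymerase-dead backbone for both. An active wildtype replicon makes more template and therefore more protein, which would make even a stable mutant look depleted.
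3. Harvest both cell lines at matched times and blot for nsP1. Include untransfected cells, a loading control and a cotransfected marker for delivery. If you express the polyprotein, look for unprocessed precursors too.
4. Using unsaturated bands, normalize nsP1 to your controls and divide the mutant value by the wildtype value.
5. If the mutant is scarcer, block translation with cycloheximide and sample over several hours. Express each band relative to its own starting amount, so that you can distinguish faster decay from lower production.

If the mutant protein disappears faster, instability may explain the replication failure, and you should avoid assigning the residues a direct role on that evidence. If it accumulates normally, the result points toward a functional defect, although abundance alone does not prove correct folding. Either way, you can describe the double substitution as abolishing detectable replication in both lines under your conditions.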